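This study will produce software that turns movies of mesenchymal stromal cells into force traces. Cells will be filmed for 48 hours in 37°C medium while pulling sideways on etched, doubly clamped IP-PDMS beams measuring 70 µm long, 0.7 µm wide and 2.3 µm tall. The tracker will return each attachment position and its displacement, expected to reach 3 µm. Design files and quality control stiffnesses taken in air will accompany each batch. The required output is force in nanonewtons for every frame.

The program will require a sideways calibration made in liquid. It will not use the quality control value directly, as that would raise forces about sixfold. Nor will it derive stiffness from the design files, since models undershoot the immersed value by roughly three to eight times.

To supply this input, we will probe identically processed beams at midspan by atomic force microscopy in 37°C medium. Stiffness will be computed as k = k_c/[(S − 1)cos²θ], from the cantilever stiffness k_c, its tilt θ, and the ratio S of rigid substrate slope to beam slope. Measurements will span 48 hours, over which little drift is expected.

Large deflections may stiffen the beams, so calibration will extend to 3–4 µm. For straight curves, the program will apply F = kδ/[64ξ³(1 − ξ)³], where ξ is the attachment's fractional position and δ is the displacement there. Otherwise, it will interpolate force from wet curves recorded at the matching position.

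Batches that cannot be measured in liquid will use one sixth of their air stiffness, with outputs marked provisional. All other traces will be computed from their batch's wet calibration and saved with it.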